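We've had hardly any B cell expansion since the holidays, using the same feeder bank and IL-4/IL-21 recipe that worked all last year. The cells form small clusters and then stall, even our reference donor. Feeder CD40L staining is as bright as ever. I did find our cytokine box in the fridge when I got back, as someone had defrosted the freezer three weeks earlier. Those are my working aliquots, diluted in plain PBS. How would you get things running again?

Replace the working aliquots, especially the IL-21. Three weeks in the fridge without carrier protein can cost dilute cytokines much of their activity through adsorption and degradation. Your cultures fit that, since CD40L alone will make B cells cluster, but sustained expansion needs the cytokines.

1. Get fresh IL-21 and IL-4. Use lyophilised vials or concentrated stocks that you know stayed frozen. If those were in the same freezer and their history is uncertain, order new ones today.
2. Reconstitute as the datasheet directs, usually at around 100 µg/mL, and make further dilutions in sterile PBS with 0.1% BSA. Keep single-use aliquots at 10 µg/mL or more in low-binding tubes at −80 °C.
3. Restart with a new vial of your reference donor at last year's doses. Stalled cultures may partly recover, but I wouldn't use them for data.
4. On the same plate, compare both cytokines fresh, both old, and each fresh one paired with the other old one, plus feeders and B cells without cytokines. You should see larger clusters with fresh cytokines by day 4 or 5, and a clear difference in counts by day 7.
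5. Discard the old aliquots after that comparison. Adding extra to compensate is unreliable because each tube may have lost a different amount.

If cells are plentiful, start your next experiment with the fresh cytokines in parallel, but hold precious samples until the reference donor grows.

Should fresh cytokines fail too, ask what else was in that freezer. Make new complete medium with fresh glutamine, other supplements and last year's serum lot, and test the feeders for mycoplasma. Then thaw another feeder vial, since bright CD40L doesn't prove they last through a culture, and check the incubator's temperature and CO2 independently after the break. If growth returns but falls short with a new cytokine lot, try half, one and two times your usual dose, as potency varies.

Keeping a few backup aliquots in a second freezer will make the next defrost painless.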